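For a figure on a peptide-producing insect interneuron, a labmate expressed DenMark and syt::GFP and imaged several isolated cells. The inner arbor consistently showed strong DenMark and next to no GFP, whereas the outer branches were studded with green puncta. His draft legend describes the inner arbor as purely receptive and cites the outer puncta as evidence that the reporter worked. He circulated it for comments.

The outer puncta cannot support "purely receptive." In peptidergic cells, syt::GFP may mostly label dense-core vesicles and miss clear-vesicle synapses on other branches. He should write "output unresolved," then compare nsyb::GFP with peptide staining. Inner-arbor nsyb::GFP puncta without peptide would suggest mixed input and output, while absence of both vesicle reporters would support input. Because this reporter bias is inferred from one cell class, he should confirm any output by serial-section immunogold electron microscopy, requiring clustered clear vesicles or a dense bar opposite a postsynaptic thickening.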